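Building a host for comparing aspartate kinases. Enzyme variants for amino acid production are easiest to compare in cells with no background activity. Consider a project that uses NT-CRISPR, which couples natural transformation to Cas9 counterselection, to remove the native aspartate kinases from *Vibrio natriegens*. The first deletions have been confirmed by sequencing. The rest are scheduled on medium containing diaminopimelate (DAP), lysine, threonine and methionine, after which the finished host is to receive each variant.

A quick reading of empty plates in the final round would blame the guide RNA. The likelier cause is that the last deletion ends DAP synthesis, which supplementation apparently cannot replace in this organism. Earlier rounds succeed because other isozymes remain. Poor uptake is the unproven explanation, and neither richer medium nor allelic exchange is likely to help.

The remedy is to install a working kinase before removing the last native one. List all the isozymes, of which there are at least four, including ThrA and MetL. Express one constitutively from a curable helper that is compatible with the editing plasmid and free of guide targets and homology arms. Finish the deletions on ordinary salt-supplemented medium, selecting for both plasmids. A parallel empty-vector edit on the supplemented medium helps distinguish failed rescue from failed editing.

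Verify every locus by flanking PCR and sequencing, as complemented cells show no DAP requirement. Cure the editing plasmid, and introduce each variant before curing the helper. Expect cells with inactive variants to be unable to lose it.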